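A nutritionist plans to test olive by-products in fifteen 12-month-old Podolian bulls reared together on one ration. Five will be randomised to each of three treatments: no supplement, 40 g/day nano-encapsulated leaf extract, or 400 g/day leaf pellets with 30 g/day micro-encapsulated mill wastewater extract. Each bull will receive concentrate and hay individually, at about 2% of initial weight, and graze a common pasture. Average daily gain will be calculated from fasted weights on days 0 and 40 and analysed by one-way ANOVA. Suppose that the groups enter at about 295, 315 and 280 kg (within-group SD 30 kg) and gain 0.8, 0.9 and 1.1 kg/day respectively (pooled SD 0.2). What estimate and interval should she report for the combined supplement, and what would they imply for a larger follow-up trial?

Your combined group gains 0.30 kg/day more than the controls, or 12 kg over the trial. Because the bulls are randomised and supplemented individually, each counts as an experimental unit despite the shared pasture. The standard error of the difference is 0.2 × √(2/5), or 0.126 kg/day, on 12 degrees of freedom.

One concern is that this group starts lighter and might simply be catching up. However, the 15 kg gap is ordinary chance variation, with a standard error of 19 kg. To explain the result, each kilogram of starting deficit would have to produce 0.8 kg of extra gain in 40 days. That is implausible for bulls reared on one ration, and errors in fasted weights are too small to give that much regression to the mean. Adjusting for initial weight is a reasonable secondary analysis, but should move the estimate only modestly.

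The pellets are also feed, adding about 7% to the allocated ration. Their energy might support roughly 0.05 to 0.1 kg/day, or less if they displace grazing. That is unlikely to explain the whole difference and is legitimately part of the supplement's effect, although you cannot credit polyphenols alone.

I would report an advantage of 0.30 kg/day, with an unadjusted 95% confidence interval of 0.02 to 0.58. State alongside it that the overall ANOVA gives F(2,12) = 2.9, p ≈ 0.09, and that Dunnett adjustment for two comparisons with the control widens the interval to about −0.02 to 0.62. The result is promising, but compatible with anything from essentially no benefit to a very large one. Size the follow-up for the smallest worthwhile gain. With an SD of 0.2, 80% power and a two-sided 5% test, you would need about 29 bulls per group for 0.15 kg/day, or 64 for 0.10.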